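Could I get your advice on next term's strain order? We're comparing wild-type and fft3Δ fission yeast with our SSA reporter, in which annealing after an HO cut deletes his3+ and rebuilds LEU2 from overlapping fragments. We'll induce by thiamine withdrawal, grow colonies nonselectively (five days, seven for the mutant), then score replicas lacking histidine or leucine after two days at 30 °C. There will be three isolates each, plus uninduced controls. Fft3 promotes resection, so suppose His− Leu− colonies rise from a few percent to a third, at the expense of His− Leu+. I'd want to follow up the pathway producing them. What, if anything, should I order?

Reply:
What you order depends on whether a colony scored His− Leu− really lacks a rebuilt LEU2. End joining with a deletion, or a larger rearrangement, could produce that genotype, and a resection defect makes either tempting. Still, poor resection might more readily kill the cell or preserve the sequence around the cut, so other explanations deserve a look.

Slow induction after thiamine withdrawal would leave uncut His+ cells, which cannot explain extra double negatives. A reporter lost before induction would show in your uninduced controls, and is unlikely in three isolates together. Death of cells that fail annealing could enrich a rare class, but moving from a few percent to a third would take roughly a tenfold loss of survivors, which should be conspicuous on your plates.

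The scoring is harder to dismiss. An annealed product counts only if it supports visible growth without leucine within two days. You already give the mutant seven days instead of five to form colonies, yet its replicas get no allowance. LEU2 is also a budding yeast gene, and a single copy may complement fission yeast leu1 imperfectly. Together, these handicaps could leave lightly transferred mutant colonies below visibility. Having correctly deleted his3+, they would move from His− Leu+ to His− Leu−, exactly the exchange you describe. All three isolates would agree, and the uninduced controls, being Leu− anyway, would reveal nothing.

I would order nothing for now. Delayed Leu+ growth is a risk rather than a diagnosis, but I think it at least as likely as another repair pathway. Keep both strains' replicas at 30 °C and score them again around day five, and run PCR across the LEU2 repeats on a dozen apparent double negatives from the mutant master plates. Late growth and a product of the annealed size would mean these are ordinary SSA events. Pathway mutants become worth buying only if the colonies stay negative and lack that product.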